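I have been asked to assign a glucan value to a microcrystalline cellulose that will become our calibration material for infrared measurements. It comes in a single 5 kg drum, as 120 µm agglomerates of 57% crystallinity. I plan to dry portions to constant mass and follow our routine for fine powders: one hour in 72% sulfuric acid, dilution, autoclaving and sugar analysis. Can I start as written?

Absorbed water is the first thing anyone would query, and drying to constant mass deals with it.

I am less comfortable carrying a treatment time over from a finely divided material to a compact one. Where a reagent must soak inward, a time that suits accessible samples can leave others partly untouched, so they seem to contain less. Developmental biologists see this when RNA stains enter the supporting rod of a freshly cut tadpole tail but scarcely penetrate a healed one.

My agglomerates could be just as closed to the acid. Some coarse grades leave residue after an hour, probably because their packing slows penetration, while others of nearly equal crystallinity hydrolyse fully. I could assign too low a glucan value and pass that error into every calibration.

So I will revise the method first. I will ball-mill and dry the powder, wet 5 mg triplicates with 50 µL of acid, and swell them for four hours at room temperature, with one-hour tubes for comparison. The evidence is limited, but resistant material gives considerably more glucose this way without noticeable xylose or mannose loss. Since 6–7% of the mass can still go unaccounted for, I will state any shortfall beside the assigned value.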